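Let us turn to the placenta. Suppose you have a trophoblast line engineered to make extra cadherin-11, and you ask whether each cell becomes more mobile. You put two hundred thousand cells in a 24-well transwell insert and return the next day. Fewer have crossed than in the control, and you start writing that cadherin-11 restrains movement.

Now picture the top of that membrane. It is carpeted with cells, and you have made them stickier. They can anchor each other so well that a faster line appears slower. To find out, seed twenty thousand, even if the cells are poor migrators. Fix as soon as you can count crossings, while both lines are still mostly single, and count the entire membrane. Run the crowded version beside it for the same time, because we don't know how widely this reversal occurs. If the test-to-control ratios disagree, report both, and trust the sparse one for individual movement.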